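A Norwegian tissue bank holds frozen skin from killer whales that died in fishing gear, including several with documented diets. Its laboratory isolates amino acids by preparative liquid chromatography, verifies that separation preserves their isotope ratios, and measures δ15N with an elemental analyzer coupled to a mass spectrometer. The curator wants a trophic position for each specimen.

Most people would try glutamic acid minus phenylalanine, but its standard calibration overstates enrichment in killer whales, losing roughly two levels on any instrument.

Proline minus phenylalanine starts near 3.1‰ in producers and gains about 4.5‰ per step. Therefore Pro − Phe = 3.1 + 4.5(TP − 1), giving **TP = 1 + (Pro − Phe − 3.1)/4.5**.

This suits Norwegian killer whale skin, but results elsewhere vary and species can be misranked. Validate each species and tissue against documented diets first, and keep comparisons within one population and tissue. For subtler contrasts, cluster multi-amino-acid profiles rather than trusting threonine.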